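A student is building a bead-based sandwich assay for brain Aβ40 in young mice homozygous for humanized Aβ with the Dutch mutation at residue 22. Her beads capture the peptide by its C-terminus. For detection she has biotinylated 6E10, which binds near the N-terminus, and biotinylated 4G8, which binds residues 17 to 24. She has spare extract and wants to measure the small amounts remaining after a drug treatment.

The usual approach is to reject 4G8 because its epitope contains the mutation. This treats a possible loss of affinity as though it settled the sensitivity of the whole assay.

**Question 1. Why might 4G8 still detect more?**

A substitution may leave useful binding, and background, epitope exposure and recognition of N-terminally shortened peptides all contribute. Indeed, 4G8 appears to be the more sensitive MSD detector for young brain with the Arctic mutation, also at residue 22. Support for that is slim, and it cannot rank detectors for Dutch peptide on beads.

**Question 2. How should she choose?**

She should split one extract pool, dilute it serially and test both detectors. The winner quantifies the most dilute sample while retaining acceptable linearity and spike recovery. Synthetic peptide alone cannot represent tissue.

**Question 3. Will the winner give true concentrations?**

It may still read low, so absolute amounts require a Dutch Aβ40 calibrator. Treated-to-control ratios should hold in these homozygotes, provided both groups are under-read by the same factor.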